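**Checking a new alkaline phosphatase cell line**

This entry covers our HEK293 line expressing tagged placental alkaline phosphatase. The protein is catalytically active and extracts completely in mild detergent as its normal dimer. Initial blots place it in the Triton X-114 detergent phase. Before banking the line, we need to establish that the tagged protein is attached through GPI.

A band appears in the detergent phase when an exposed lipid or hydrophobic segment draws the protein into Triton X-114. Aggregates can apparently shield an anchor and remain aqueous, which calls for guanidine denaturation and removal before digestion. This enzyme is a soluble, active dimer, so use the native assay.

1. Lyse on ice for 30 minutes in PBS with 2% Triton X-114, then clear at 4°C. Cold keeps the extract in one phase.
2. Incubate equal portions with and without phosphatidylinositol-specific phospholipase C. The comparison matters because transmembrane proteins also enter detergent.
3. Warm to 37°C for 10 minutes and spin unchilled at 21,000 × g for 10 minutes. Cooling would let the phases remix.
4. Precipitate each phase with methanol/chloroform and 30 µg carrier BSA to remove detergent, then blot equal proportions.
5. Score enzyme-dependent depletion of the detergent band as evidence of anchoring. The aqueous gain may be smaller because delipidated protein can bind PVDF poorly.
6. Reprobe for an endogenous anchored protein to confirm that digestion worked.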